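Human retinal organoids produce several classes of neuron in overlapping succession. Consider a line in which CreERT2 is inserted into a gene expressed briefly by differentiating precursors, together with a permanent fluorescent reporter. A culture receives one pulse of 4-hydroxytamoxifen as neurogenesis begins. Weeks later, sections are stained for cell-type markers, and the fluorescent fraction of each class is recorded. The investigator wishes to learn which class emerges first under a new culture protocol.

The best-labelled class need not be the oldest. Later precursors that express the driver more strongly can recombine more efficiently on residual drug, and pulsing before expression begins may label very little.

Pulse matched cultures at progressively later times, then plot each class's labelled fraction against pulse time. The earliest class is the one whose curve falls first. Marking it selectively calls for a driver absent from later classes. Whether expression rises must be checked for each line, by staining successive stages together for CreERT2 and comparing intensity under identical imaging conditions.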